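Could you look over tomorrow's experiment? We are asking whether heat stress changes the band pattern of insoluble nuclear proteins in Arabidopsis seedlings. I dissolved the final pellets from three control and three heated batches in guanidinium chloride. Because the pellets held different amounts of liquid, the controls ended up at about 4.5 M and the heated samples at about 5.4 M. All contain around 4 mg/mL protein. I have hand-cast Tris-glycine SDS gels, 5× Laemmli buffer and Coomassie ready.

Loaded as they stand, your groups could look different simply because of their salt. Guanidinium disrupts stacking and throws SDS out of solution, yet readable lanes are achievable without removing it beforehand.

Dilute everything to a common 3 M. To 30 µL of each control add 15 µL of water, and to 30 µL of each heated sample add 24 µL. Allow for this when equalizing protein. Add a quarter volume of your 5× buffer, boil, and load immediately.

Start at 80 V and watch for two things: solid collecting in the wells, and the blue front moving into the stacker. The solid does not mean your protein is gone. Only after seeing both should you cut the power, rinse out the wells, and exchange the buffer in the gel compartment. This clears the blockage and surplus salt. Resume your usual run, then stain.

Trust differences only between lanes of even width with distinct bands. This handling has had little validation, so include known proteins with and without guanidinium, spaced well apart, to expose shifts or losses.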